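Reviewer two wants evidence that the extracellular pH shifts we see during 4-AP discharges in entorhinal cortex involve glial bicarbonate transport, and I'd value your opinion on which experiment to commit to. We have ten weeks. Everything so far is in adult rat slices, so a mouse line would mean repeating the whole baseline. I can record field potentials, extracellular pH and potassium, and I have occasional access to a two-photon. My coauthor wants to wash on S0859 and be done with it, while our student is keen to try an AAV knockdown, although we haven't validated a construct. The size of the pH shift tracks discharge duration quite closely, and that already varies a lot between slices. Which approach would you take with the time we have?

I'd use potassium puffs in rat slices, testing S0859 with GABA-A receptors already blocked. At 50 µM it can block them itself, at least in culture, and they both shape 4-AP discharges and pass bicarbonate, so a simple wash-on would be ambiguous. Validating and expressing an AAV could consume all ten weeks.

- Puff in TTX and picrotoxin to depolarise glia without firing, comparing 30 to 50 µM S0859 with time-matched vehicle in about eight rats. Reduced extracellular acidification would support your mechanism.
- Evoke fixed trains too, in picrotoxin without TTX, checking that potassium rises match.
- During 4-AP, compare S0859 with gabazine, analysing pH shift against discharge duration, since shorter discharges could mimic transport block.

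S0859 isn't glia-specific and also inhibits lactate transporters, so spend your two-photon time on SR101-labelled astrocytes loaded with BCECF, looking for drug-sensitive alkalinisation. If access falls through, use barium to blunt glial depolarisation during the puffs, and describe the results as consistent with glial transport.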